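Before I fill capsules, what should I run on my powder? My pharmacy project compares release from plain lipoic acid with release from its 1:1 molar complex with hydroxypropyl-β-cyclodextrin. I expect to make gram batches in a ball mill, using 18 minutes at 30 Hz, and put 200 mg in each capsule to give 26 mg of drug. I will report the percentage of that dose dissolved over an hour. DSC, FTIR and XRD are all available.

Most people would run those three techniques and start filling once the melting peak vanished, the carbonyl band moved and the reflections faded. Unfortunately, this milled mixture can do all that while being roughly one-third deficient in lipoic acid. A capsule that released everything could then appear to stall near two-thirds of its dose. Impact damage is one proposed cause and drug left on the milling surfaces is another, with neither proven.

Change to spray-drying, which delivers essentially full content. For every gram, take up 0.87 g of cyclodextrin in 50 mL of water, followed by 0.13 g of drug at 40 °C. Set a 120 °C inlet and roughly 4.4 mL/min feed, aiming at a 54 °C outlet. The product dissolves quickly but flows very badly, so weigh each fill individually.

The test you need is HPLC of several portions dissolved in 1:1 methanol and water, using a C8 column at 215 nm. Track down any reading well over 100%. When the content matches nominal, fill your capsules and store them in the dark.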